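Dear student,

A flat rat fat stromal cell, given only the factor Sox10, can stain for O4, a standard badge of myelin-forming cells. It hasn't fully converted, but an O4 count scores it as a success. A badge trusted in one population may be worn by outsiders in another.

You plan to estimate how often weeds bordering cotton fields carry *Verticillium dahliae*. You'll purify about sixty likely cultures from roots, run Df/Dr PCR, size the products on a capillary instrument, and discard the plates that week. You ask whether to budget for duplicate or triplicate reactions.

Your estimate also rests on one badge in unfamiliar company. The peak is your O4, and any other root fungus producing it would exaggerate the weeds' importance as a reservoir, however many replicates agreed.

These primers can give the same 490 bp product from the lookalike *Gibellulopsis nigrescens*, as well as *V. isaacii* and *V. longisporum* A1/D1. Whether your weeds carry them is only a suspicion, but it makes each positive provisional. Screen once, keep the plates, and spend the savings on ITS1/ITS4 sequencing of every positive. Count only those that group with authenticated *V. dahliae* in a tree including its relatives, and that lack the 310 bp A1f/A1r product given by a *V. longisporum* control.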